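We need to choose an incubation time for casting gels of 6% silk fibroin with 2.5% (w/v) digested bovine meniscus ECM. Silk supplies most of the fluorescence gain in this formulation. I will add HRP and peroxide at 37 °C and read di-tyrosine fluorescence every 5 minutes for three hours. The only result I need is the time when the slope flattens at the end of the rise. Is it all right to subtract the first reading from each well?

Yes. The baseline matters when you measure how much signal meniscus ECM gains, because ECM alone dims for about ten minutes after HRP and peroxide go in. You are timing the plateau of a silk-dominated blend from its slope. Subtracting a different constant moves the whole curve up or down and leaves every slope unchanged, so it cannot shift that time.

Subtract the first reading, calculate the change between successive readings, and apply one flatness threshold to every well. Base your incubation time on when the slope falls below that threshold and stays there.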